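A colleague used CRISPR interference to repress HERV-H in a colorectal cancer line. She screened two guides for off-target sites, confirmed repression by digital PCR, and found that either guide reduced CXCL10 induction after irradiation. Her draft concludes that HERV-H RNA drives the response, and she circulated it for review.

Readings like these come from cells in which retroviral RNA can activate interferon and NF-κB, which can activate further retroviral promoters. Both guides could thus lower untargeted families. That feedback is unproven, but her conclusion needs a check.

She should measure about five other expressed families, including ones lacking guide matches, with assays that exclude HERV-H. Each guide needs irradiated, unirradiated and no-RT samples. She should divide reference-normalized counts by the non-targeting values. If others decline, the draft should credit reduced expression of several families. Only those whose confidence intervals exclude a meaningful decline count as spared.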